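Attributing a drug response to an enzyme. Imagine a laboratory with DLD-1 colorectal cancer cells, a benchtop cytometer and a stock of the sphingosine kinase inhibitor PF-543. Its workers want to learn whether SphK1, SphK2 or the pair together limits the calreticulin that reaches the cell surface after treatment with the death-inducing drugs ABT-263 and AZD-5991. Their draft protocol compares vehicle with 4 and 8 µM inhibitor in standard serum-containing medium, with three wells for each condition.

A quick reading of stronger staining at 8 µM would declare both enzymes necessary targets, although SphK1 was never inhibited by itself. PF-543 blocks SphK1 at nanomolar concentrations and adds SphK2 at micromolar ones. For DLD-1 cells in delipidated serum, 100 nM is enough to increase this drug-induced signal by around 40%, which makes SphK1 alone the likely explanation.

Because a requirement for lipid removal has not been established, test 100 nM in two media. After a day in complete medium, rinse the cells and supply 5% ordinary or 5% delipidated serum of the same lot. Adjust the death drugs to matching, submaximal responses. Apply vehicle, 100 nM inhibitor or a 5 µM positive control for 20–24 hours, each with and without the stimulus. For each medium, calculate:

Enhancement = signal with stimulus and inhibitor / signal with stimulus alone.

Prefer ordinary serum when the low dose succeeds there, and use delipidated serum when only that works. If both fail, examine the positive control and verify SphK1 inhibition. Finally, knock down each isoform, and assign the effect to the one whose loss reproduces it and leaves PF-543 little to add.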